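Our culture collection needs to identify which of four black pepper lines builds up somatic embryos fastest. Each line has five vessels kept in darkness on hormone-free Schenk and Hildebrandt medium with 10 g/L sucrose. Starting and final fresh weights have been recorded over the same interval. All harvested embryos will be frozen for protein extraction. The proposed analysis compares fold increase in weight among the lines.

Sucrose becomes a problem when pepper embryos are converted into plantlets for soil, because it gives weak taproots and poor survival. That stage calls for 3% glucose and follow-up through hardening. These embryos are only multiplied and then frozen, so they never need roots. Low sucrose suits this purpose, and 3% glucose would suppress multiplication. We will keep the medium and proceed as proposed, dividing final by starting weight for each vessel, comparing the log ratios by one-way analysis of variance, and reporting each line's fold increase with a confidence interval.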